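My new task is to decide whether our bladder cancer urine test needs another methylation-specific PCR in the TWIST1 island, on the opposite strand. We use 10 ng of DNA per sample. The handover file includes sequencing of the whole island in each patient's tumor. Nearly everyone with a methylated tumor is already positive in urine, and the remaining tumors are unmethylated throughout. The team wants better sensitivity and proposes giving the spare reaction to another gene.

A second assay on the same island pays off when scarce, fragmented DNA makes the first miss patients whose tumors are methylated there. Another region or strand then offers a nearly independent chance of catching a template. Here, though, our assay already finds almost all of those patients. The people we miss have no tumor methylation at this island for new primers to detect, and extra primers could still add false positives. I will keep the single TWIST1 assay and evaluate another gene for the spare reaction, as the team proposed.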